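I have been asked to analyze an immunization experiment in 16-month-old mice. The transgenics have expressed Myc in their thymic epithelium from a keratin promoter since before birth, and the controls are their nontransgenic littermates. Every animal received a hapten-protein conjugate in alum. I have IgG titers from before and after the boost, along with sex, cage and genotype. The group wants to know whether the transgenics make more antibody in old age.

Can genotype define my groups? It would fall short if Myc had been switched on in middle age to rebuild a thymus that had already shrunk. Only about a third of such mice regrow the organ, and the others express the reporter just as well, so a genotype average dilutes any benefit. That design calls for inducing at least three times the number needed, sorting the mice before immunization by ultrasound calibrated against cell counts, and analyzing enlarged, unenlarged and control animals separately.

These mice, though, have had Myc on all their lives. Constitutive expression prevents involution in the first place, so there is no regrowth step to fail and no need to screen. Genotype is the right grouping.

I will log-transform the titers and compare all transgenics with their littermates, including sex and bleed in the model and accounting for cage and repeated sampling of each mouse. For each bleed I will plot the individual animals and report the ratio of geometric means with its confidence interval.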